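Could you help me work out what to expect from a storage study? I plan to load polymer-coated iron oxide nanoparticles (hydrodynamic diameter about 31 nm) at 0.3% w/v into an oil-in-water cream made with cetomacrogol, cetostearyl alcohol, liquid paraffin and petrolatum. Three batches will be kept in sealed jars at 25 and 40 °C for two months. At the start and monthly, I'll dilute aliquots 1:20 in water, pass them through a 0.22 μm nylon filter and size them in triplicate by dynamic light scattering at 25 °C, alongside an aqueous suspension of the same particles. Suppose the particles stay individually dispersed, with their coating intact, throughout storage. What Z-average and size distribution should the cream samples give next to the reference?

The tempting prediction is that intact particles will read 31 nm in both cream and water. If the study instead gave a misleading size while the reference and all three batches looked consistent, the likeliest cause would be the assumption that dilution and filtration isolate the particles. The aqueous reference contains no cream, so it cannot test this.

Dilution does not dissolve paraffin, petrolatum or cetostearyl alcohol. The filter removes large material but can pass fine droplets, surfactant and fatty alcohol vesicles, and micelles. Diluted samples contain only 0.15 mg/mL of nanoparticles, against roughly 10 to 20 mg/mL of cream solids and oils before filtration. Scattering per unit mass rises approximately with diameter cubed, so a 150 nm droplet scatters some tens of times more per unit mass than a 31 nm particle of equal optical contrast. Iron oxide's higher refractive index offsets part of this, but passage of roughly 1% of the cream material could still rival or swamp its signal. That is quite likely here.

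The filter creates a second blind spot by removing large aggregates and particles trapped in the cream's gel network. This matters less under the stated assumption, but it means a steady reading could not prove stability.

The cream samples should therefore give a larger Z-average and higher polydispersity than the 31 nm reference, even with perfectly intact particles. A broad or bimodal distribution with substantial intensity at roughly 100 to 200 nm is likeliest, although the exact value cannot be predicted. Drift, especially at 40 °C, could simply reflect the cream ageing. Particle-free cream and freshly spiked cream should be processed identically at each time point, with iron recovery measured across the filter. If the blank scatters appreciably, the particles should be separated magnetically before sizing, with recovery checked, or examined in the cream by small-angle X-ray scattering.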